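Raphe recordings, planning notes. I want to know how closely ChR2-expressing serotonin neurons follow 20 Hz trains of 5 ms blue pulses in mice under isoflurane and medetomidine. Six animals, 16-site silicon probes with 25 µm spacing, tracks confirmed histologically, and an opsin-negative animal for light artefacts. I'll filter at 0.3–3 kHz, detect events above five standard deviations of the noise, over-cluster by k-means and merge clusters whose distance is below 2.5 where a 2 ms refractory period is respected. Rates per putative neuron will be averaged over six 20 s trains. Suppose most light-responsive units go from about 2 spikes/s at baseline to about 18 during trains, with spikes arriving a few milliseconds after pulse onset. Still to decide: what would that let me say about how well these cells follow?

I could say that most light-responsive units follow 20 Hz closely under this anaesthesia, at about 0.9 spikes per pulse. That is roughly 360 spikes for the 400 pulses in each train. Even if baseline firing continued independently at 2 spikes/s, evoked firing would be about 0.8 spikes per pulse. The short latency ties the spikes to individual pulses, and the opsin-negative animal checks for light artefacts.

Could over-clustering have left one neuron's spikes divided among several units? That would lower the apparent rate, with an even split making a perfect follower look like two cells at 10 spikes/s. At 18 out of an expected 20, there is room for only about a 10% loss, and restoring those spikes would make following look better. Splitting therefore doesn't threaten the conclusion.

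I'll report following of roughly 80 to 90% averaged over the trains, and give each unit's fraction of pulses followed by a spike, along with its latency and jitter.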